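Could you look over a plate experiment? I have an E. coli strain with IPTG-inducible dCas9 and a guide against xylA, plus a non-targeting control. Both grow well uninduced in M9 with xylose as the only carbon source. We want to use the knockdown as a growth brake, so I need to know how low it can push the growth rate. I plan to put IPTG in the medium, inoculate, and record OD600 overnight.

Make your main condition one where IPTG goes in after growth on xylose has begun. That can give a minimum rate nearly half what you get by inducing at inoculation, possibly because repression during lag lets weakly repressed cells take over. The evidence is narrow, so keep your original schedule in neighboring wells.

Wash uninduced exponential cells, dilute to OD600 0.1 in xylose medium, and dispense 180 µL per well. Read every 15 minutes. As soon as ln(OD) climbs linearly, add 20 µL of tenfold IPTG, giving uninduced wells water. Blank-corrected OD should still be below one-eighth of the usual plateau, since existing xylose isomerase needs about three doublings to dilute. Record for at least 24 hours in total, and expect little change for the first doubling or so.

Fit ln(blank-corrected OD) against time in short sliding windows. Compare the lowest post-induction slope with the pre-induction slope and with your induced non-targeting strain at similar density. Final OD may show no difference. Finally, confirm that glucose rescues growth, which points to a catabolic block.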